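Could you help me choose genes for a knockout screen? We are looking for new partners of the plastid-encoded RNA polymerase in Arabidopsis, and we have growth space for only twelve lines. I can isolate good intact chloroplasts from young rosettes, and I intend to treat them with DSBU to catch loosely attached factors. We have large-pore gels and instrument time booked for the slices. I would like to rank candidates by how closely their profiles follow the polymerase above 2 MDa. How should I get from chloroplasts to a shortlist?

The standard route is digitonin followed by blue native electrophoresis, but chloroplasts become largely resistant to digitonin once cross-linked. You would be ranking proteins from the small fraction that dissolves. Dodecyl maltoside is a poor fallback because it recovers little above 2 MDa. Your most important decision is to extract with SDS and trust the covalent links to retain partners.

1. Bring the chloroplasts to 0.3 µg chlorophyll per µL. React with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature. Prepare a control without DSBU alongside.
2. Add one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. This makes 1% SDS.
3. Leave for 20 minutes at room temperature and spin for two minutes at 20,000 × g.
4. Load supernatant equivalent to 20 µg chlorophyll on your large-pore gradient gel, without Coomassie.
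5. Use 0.1% SDS instead of Coomassie in the cathode buffer. Raise the voltage from 0 to 100 V over 45 minutes, then to 460 V over 18 hours.
6. Slice and analyze the lanes. Assess summed iBAQ intensity and cross-link counts per slice, since faint staining can conceal good recovery. Confirm that high-mass signal depends on DSBU.
7. If necessary, titrate DSBU from 0.5 to 5 mM with SDS held constant. Expect 1–2 mM to be suitable.
8. Locate the polymerase by where its known subunits cluster. It can appear around 8–9 MDa in SDS, against roughly 1 MDa in nonionic detergents, so treat masses as apparent.
9. Rank the co-migrating proteins, favoring those with interprotein cross-links to polymerase subunits. A missing link does not disqualify a candidate.

This approach has had limited testing and does not establish native structure or activity. Check recovery in a pilot lane before committing your instrument time.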